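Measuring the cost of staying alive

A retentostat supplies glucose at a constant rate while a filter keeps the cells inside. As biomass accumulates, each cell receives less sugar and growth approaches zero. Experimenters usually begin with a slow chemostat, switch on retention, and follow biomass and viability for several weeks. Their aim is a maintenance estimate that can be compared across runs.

Limit the chemostat phase and give every run the same duration. At 0.025 h⁻¹, confirm steady state and switch near seven volume changes (dilution rate multiplied by hours), or about 12 days. Absorb delays by inoculating later, and analyze unmatched runs separately.

The familiar minimum of five volume changes ensures medium washout but does not ensure equal adaptation afterward. In recombinant Komagataella phaffii, about a week longer can roughly double maintenance while lowering viability and biomass yield. Support for this is narrow, so establish your own window by replicating runs at different durations.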